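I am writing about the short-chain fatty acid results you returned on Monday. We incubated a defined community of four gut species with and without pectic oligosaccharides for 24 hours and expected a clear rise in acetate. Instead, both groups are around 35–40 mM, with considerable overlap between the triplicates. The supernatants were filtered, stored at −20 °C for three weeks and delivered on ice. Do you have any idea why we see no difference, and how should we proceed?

My first suspicion is that acetate already in the medium is masking the response. YCFA contains roughly 30 mM, close to your values, and MRS and reinforced clostridial medium also contain a lot. Please check your recipe and send us uninoculated medium, with and without the oligosaccharides, plus any time-zero samples. If these read near 35 mM, there was little net production, and you should repeat with less acetate, keeping some if a member requires it.

The other causes I would consider, in order, are these:

- The oligosaccharides may not have been fermented. Similar OD and pH in both groups, with intact substrate on TLC, would support this. Test each species alone, preculture the degrader on the substrate and extend to 48 hours.
- Other nutrients may have supported equal fermentation in both groups. A low medium blank with strong control growth points to this, so omit other sugars, reduce the peptone and yeast extract, and wash the inoculum.
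- Acetate may have been made and then consumed, particularly if you included Faecalibacterium, Roseburia or another butyrate producer. Compare butyrate, propionate and total acids in Monday's results, since the effect may be there.
- Acidity may have stalled growth, as pectic oligosaccharides can lower the pH and Bacteroides struggle near 5.5. Neutralise the stock and strengthen the buffer if needed.

Three weeks at −20 °C is fine for filtered, tightly capped samples, so I would not blame storage. If the blanks do not explain things, we can check our measurement by rerunning a diluted sample and one spiked with acetate.

For the repeat, use 0.5 to 1% substrate, include a positive control sugar, and sample at 0, 8, 24 and 48 hours, reporting changes from time zero. Keep the cell pellets too, so that qPCR can show whether your pectin degrader actually established.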